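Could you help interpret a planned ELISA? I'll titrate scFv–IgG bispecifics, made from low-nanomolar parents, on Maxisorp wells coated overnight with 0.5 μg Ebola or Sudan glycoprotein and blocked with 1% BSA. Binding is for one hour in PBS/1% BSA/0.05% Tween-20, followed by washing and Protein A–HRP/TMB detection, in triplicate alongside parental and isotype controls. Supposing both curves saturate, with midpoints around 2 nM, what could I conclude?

A saturating curve on each glycoprotein, with a flat isotype control, indicates specific binding. If each parent recognises only its own glycoprotein, binding to both shows that the scFv and the Fab arms each work in the fusion.

The midpoints need a little more care. A coat of 0.5 μg is dense enough to allow bivalent binding, and an EC50 also depends on antigen amount, incubation time and washing. That would matter if you wanted an intrinsic Kd, and it could hide a modest loss of affinity. However, it cannot make an inactive binding site work, and the parents are bivalent and tested on the same coating, so they are a fair benchmark. Compare midpoints rather than plateau heights, since Protein A may detect the formats differently.

You could conclude that the bispecifics bind both Ebola and Sudan glycoproteins strongly, with EC50 values of about 2 nM. If the parental midpoints are similar, both binding activities are well preserved in this assay. Simultaneous binding and neutralisation would be separate experiments.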